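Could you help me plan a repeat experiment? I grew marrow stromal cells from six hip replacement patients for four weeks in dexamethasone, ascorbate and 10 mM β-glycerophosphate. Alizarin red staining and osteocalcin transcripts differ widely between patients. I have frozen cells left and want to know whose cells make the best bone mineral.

Most people would repeat the recipe and rank the staining. However, phosphate release from β-glycerophosphate varies with donor, culture age and feeding, and phosphate itself shifts osteocalcin. Replace it with 3 mM sodium phosphate, pH 7.4. At day 28, wash with Tris-buffered saline, extract in 1 M hydrochloric acid, and measure calcium and phosphate colorimetrically. A molar calcium-to-phosphate ratio well below bone's 1.63 suggests precipitation, which stains and infrared spectra can miss. Results across laboratories are mixed, so assay your spent medium to confirm that phosphate holds steady.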